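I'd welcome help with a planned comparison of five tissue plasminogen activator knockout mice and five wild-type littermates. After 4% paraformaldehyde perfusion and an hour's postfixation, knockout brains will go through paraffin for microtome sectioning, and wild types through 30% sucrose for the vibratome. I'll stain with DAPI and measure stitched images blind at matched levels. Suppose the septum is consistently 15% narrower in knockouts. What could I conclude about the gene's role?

The first thing I notice is that every knockout goes through paraffin and every wild type through sucrose, so genotype and processing cannot be separated. Could processing alone give 15%? Alcohol dehydration, clearing and hot wax commonly shrink brain by roughly 10–20% in each linear dimension, and tissue postfixed for only an hour may be especially susceptible. Sucrose-treated vibratome sections generally stay much closer to their fixed width. That predicts a difference of about the observed size, in the observed direction, in every animal. Blind measurement would simply record it faithfully.

I also wonder about the thin septum and neighbouring ventricles deforming during perfusion, cutting or mounting. Perfusion is shared, and random distortion would mostly add scatter, so that worries me only where the two methods deform tissue differently. Dividing by whole-brain width would be a useful check, but regions need not shrink equally.

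So I could conclude nothing about the gene's role, and my likeliest reading of the narrower septum is paraffin shrinkage. I would put both genotypes through one method, preferably longer postfixation and vibratome sectioning, in mixed batches with identical thickness and mounting. Only a difference that survived that would suggest that losing tissue plasminogen activator affects septal size.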